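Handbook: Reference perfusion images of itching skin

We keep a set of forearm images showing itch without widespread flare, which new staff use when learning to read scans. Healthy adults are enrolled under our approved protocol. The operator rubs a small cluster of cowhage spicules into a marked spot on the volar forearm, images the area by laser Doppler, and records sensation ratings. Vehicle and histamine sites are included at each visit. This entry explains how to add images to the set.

1. Keep applying the cowhage as spicules, because this route is what makes it suitable. Widespread flare depends on mechano-insensitive C-fibres. Cowhage becomes a problem when its extract is injected, which gives roughly ten times the vasodilated area, apparently by reaching deeper endings of those fibres. Nothing is injected at our cowhage site, so the usual procedure stands and no replacement agent is needed.

2. Mark separate volar forearm sites and leave at least 10 minutes between stimuli, so that one response does not run into the next.

3. Scan a field of about 4.5 × 4.8 cm from 30 cm before application, and again at 1.5 and 3.5 minutes. This field is large enough to distinguish a local response from a spreading one.

4. Ask for itch and pain separately, each from 0 to 10, every 10 seconds for 6 minutes. Most sensation has faded by then, and the ratings show whether a quiet image really came from itching skin.

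5. Count the pixels whose perfusion rise exceeds baseline noise and multiply by the area of one pixel. Keep the larger of the two values, since the timing of the peak can vary.

6. Start with about 1 cm² as the threshold for widespread flare, and check it against the vehicle and histamine sites. Spicules typically give a local patch of about that size, so a slight excess alone is no reason to reject an image.

7. Review any trial with spreading flare or peak itch below 1, because individuals do not always follow the average. File the others as itch without widespread flare.

8. Pilot any change of agent, dose or route before adding its images. The supporting evidence is limited and comes from healthy adults, so other body sites and diseased skin also need their own check.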